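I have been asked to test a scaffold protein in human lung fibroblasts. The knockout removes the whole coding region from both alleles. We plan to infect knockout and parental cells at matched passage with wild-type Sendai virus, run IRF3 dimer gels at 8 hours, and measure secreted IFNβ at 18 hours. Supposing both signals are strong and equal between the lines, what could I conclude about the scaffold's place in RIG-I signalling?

The standard objection to a negative result is leftover protein, but with both coding regions gone there is nothing to make it from.

I am less comfortable that my two measurements lie along one route and follow one provocation. Their agreement would look like independent confirmation, yet a component serving a side route, or needed only under other provocations, could leave both untouched. A big signal tells me that the cells respond, without telling me that I could see a partial loss.

IRF3 dimers say nothing about NF-κB or IRF7, and IFNβ can hold up when NF-κB falters. My error would therefore be to clear a scaffold that matters. TRAF6 is the warning: mouse fibroblasts lacking it make normal interferon with wild-type Sendai, but less with strains defective in the antagonists C or V. Antagonism may explain this, though the mechanism is unresolved. One mouse adaptor gives me grounds to check human cells, and no estimate of the odds.

So I could write only that IFNβ and IRF3 dimerisation were unchanged with this virus, dose and timing, leaving a role downstream of RIG-I open. To go further, I will compare established C- or V-deficient strains with wild type side by side, and add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. I will read IL-6 and IκBα transcripts for NF-κB, and early and late IFNα, both message and protein, for IRF7. Defects with several stimuli that disappear when I restore the scaffold would support a contribution. Only with normal responses throughout will I call it dispensable in these cells, allowing for redundancy.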